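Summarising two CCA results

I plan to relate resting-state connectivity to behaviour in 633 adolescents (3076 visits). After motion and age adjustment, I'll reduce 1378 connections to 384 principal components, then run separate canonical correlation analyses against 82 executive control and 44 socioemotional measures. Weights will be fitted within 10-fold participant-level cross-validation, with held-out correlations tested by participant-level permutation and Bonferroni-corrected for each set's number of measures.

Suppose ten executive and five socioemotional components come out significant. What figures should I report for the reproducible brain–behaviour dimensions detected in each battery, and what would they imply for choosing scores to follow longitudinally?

The executive battery offers up to 82 components against 44, which might seem to inflate its count. However, components that merely fit noise will not correlate in held-out participants, and Bonferroni correction sets a stricter threshold for the larger set, about 0.0006 versus 0.0011 at an overall 0.05. Extra measures can capture more real dimensions, but they should not manufacture false ones here.

Report ten executive control and five socioemotional dimensions detected with these batteries, giving each one's held-out correlation and corrected p value. All fifteen are reasonable candidates for longitudinal follow-up. Prioritise those with stronger held-out correlations and interpretable loadings that are consistent across folds, and apply fixed weights at every visit.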